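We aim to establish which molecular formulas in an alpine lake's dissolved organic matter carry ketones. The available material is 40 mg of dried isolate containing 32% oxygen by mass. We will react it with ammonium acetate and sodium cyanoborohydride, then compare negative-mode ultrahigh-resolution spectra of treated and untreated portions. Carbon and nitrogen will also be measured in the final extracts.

Labeling of natural organic matter can be strongest at an intermediate dose, with too much reagent resembling too little. A single generous dose could therefore hide ketones. Support for this pattern is narrow and its cause is unknown, so we will locate our own optimum.

Each 2 mg portion contains 0.04 mmol of oxygen. The central dose will be 0.4 mmol of ammonium acetate, followed after 30 minutes by 0.08 mmol of cyanoborohydride, in 1 mL of anhydrous methanol under argon. Triplicates will receive zero, one-fifth, one and five times this dose. After 48 hours at room temperature, we will evaporate, redissolve at pH 2 in a fume hood because of hydrogen cyanide, and extract.

We will select the dose where nitrogen-containing signal and extracted nitrogen both peak. If conversion is inadequate, we will extend it to 168 hours, accepting poorer carbon recovery.

Products must gain 1.0316 Da per ketone and exceed the control product-to-precursor ratio by a threshold factor, raised until control-versus-control detections fall below 1% of treated-versus-control detections. Abundances will be approximate lower bounds that include any aldehydes.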